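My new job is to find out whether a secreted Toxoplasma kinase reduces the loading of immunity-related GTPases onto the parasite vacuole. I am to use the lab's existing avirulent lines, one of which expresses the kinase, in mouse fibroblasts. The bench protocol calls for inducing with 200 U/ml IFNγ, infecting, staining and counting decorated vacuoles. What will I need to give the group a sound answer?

First, I need to titrate IFNγ down to 0.3 U/ml and make that my main comparison. In mouse embryonic fibroblasts, type I ROP18 expressed in CTG lowers vacuolar Irga6, yet the protocol's dose hides this. The difference shows only below about 3 U/ml and is strongest at 0.3. Such masking isn't established for other kinases or GTPases, but I will start low and check that my control vacuoles are measurable, stepping up only if they are too faint. I'll set up 0.3, 1, 3 and 200 U/ml.

Second, I need kinase-dead and empty-vector lines in the same parasite background at every dose. For ROP18, the inactive version is D394A. These let me assign a difference to catalysis.

Third, counting won't be enough, since a vacuole can shed much of its coat and still look decorated. I'll measure intensity on about 40 vacuoles per condition, use matched imaging settings for the lines being compared, and put the positive fraction next to each distribution.

Fourth, if I want direct evidence that Irga6 is modified, I can stain for pT102 or pT108 after validating the antibodies in Irga6-deficient cells. ROP18-dependent phosphorylation shows up even at 200 U/ml. Some weak pT108 signal on control strains is normal.

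Finally, I should settle how to read the outcome. If the active line is dimmer than both controls at low induction, I'll report reduced loading at that dose, whatever happens at 200 U/ml. If nothing differs anywhere in the series, my conclusion will cover only this parasite background, delivery method and GTPase, since even transgenic ROP18 reproduces just part of what a native virulent strain does.

I'll prepare the dilution series first and image the 0.3 U/ml coverslips before giving the group any answer.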